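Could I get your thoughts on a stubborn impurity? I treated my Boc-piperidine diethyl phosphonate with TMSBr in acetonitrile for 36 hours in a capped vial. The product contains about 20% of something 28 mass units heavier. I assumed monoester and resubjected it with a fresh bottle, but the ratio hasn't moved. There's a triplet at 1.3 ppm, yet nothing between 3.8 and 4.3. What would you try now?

My bet is the N-ethylpiperidine. Cleaving the esters releases two equivalents of ethyl bromide, and your capped vial held that with the deprotected amine in a good alkylation solvent. It has the same formula as the monoester, but an ethyl ester would show its methylene near 4 ppm and should have responded to fresh TMSBr.

To confirm it, run a COSY or HSQC. The 1.3 ppm triplet should couple to a methylene around 3.1 to 3.2 ppm, possibly buried under the ring protons, with its carbon near 52 ppm rather than an ester's 62. You can also treat a little with Boc anhydride and base, which shifts the product by 100 mass units and leaves the tertiary amine unchanged.

The ethyl group won't come off under any convenient conditions, so this batch needs separating:

- Try recrystallising the zwitterion from water and ethanol if you have enough material, or use HILIC or an aqueous-compatible C18 column on a small scale.
- If they run together, treat the mixture with Boc anhydride in aqueous dioxane at pH 9 to 10. The protected product is much better retained on C18, and TFA then gives it back.

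For the next run, trap the ethyl bromide as it forms, since even without added base there may be too little acid to keep the amine protonated:

- I'd slurry the substrate in dry acetonitrile under nitrogen with 3 to 4 equivalents each of thiol (as dry 3-mercaptopropyl silica) and triethylamine. Use them together, as base alone could worsen alkylation. Add about 8 equivalents of TMSBr at 0 °C, then stir at room temperature. These amounts are starting points, so try a small portion first.
- Stop as soon as the esters and Boc are gone. Filter, rinse with acetonitrile and strip the volatiles before quenching in aqueous methanol, and especially before any neutralisation. Wash the silica with aqueous methanol to recover product. Desalt by ion exchange or C18 before the NMR, because triethylammonium mimics N-ethyl signals.
- Alternatively, remove the Boc first with HCl in dioxane, dry the salt thoroughly, then use about 6 equivalents of TMSBr in DCM under a nitrogen bubbler. The preformed salt and DCM should both slow alkylation, but still check for it.
- If it persists, reflux in 6 M HCl, provided the molecule tolerates it, since the amine stays fully protonated. Otherwise, switch to a trifluoroacetamide, which survives TMSBr and comes off afterwards with aqueous ammonia.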